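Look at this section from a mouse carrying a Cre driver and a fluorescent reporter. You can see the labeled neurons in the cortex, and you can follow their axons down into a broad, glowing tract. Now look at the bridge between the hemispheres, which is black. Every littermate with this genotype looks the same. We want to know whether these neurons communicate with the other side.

We cannot tell yet. That tract glows because its axons are crowded together, while solitary fibers may remain invisible in every littermate. So inject a strong Cre-dependent virus of another color into one hemisphere. Try several areas, include large injections, and wait three to four weeks. Confirm that the infected cells are reporter-positive and confined to your layer and side. Then search the opposite cortex as well as the bridge, because you may find branches without seeing them cross. We don't know how commonly reporters hide pathways, so test your own line.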